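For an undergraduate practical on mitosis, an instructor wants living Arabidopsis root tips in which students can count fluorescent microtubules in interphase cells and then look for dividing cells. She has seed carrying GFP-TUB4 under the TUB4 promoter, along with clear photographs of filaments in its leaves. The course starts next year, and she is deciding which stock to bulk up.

**Will her present stock serve?**
It probably will not. Despite good leaf images, the wild-type fusion remains in the cytosol of root cells.

**What should she make instead?**
She should make the same native-promoter fusion with tubulin's threonine 166 changed to alanine. Removing this phosphorylation site strongly improves incorporation into root microtubules.

**How should she choose a line?**
She should examine root tips from about ten independent lines for sharp filaments. She should also grow them beside untransformed plants, because their reportedly normal growth rests on qualitative observation.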